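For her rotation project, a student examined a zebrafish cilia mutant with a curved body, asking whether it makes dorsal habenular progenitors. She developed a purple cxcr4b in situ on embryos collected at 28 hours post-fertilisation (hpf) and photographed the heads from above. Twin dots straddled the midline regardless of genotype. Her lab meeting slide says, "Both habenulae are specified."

The photographs leave that question open. Those dots are probably pineal projection neurons, which a mutant can keep despite having no habenular progenitors. This early, even wild-type habenulae show only a little left-sided cxcr4b, if any.

She should collect another clutch at roughly 36 hpf, matched by developmental stage, and image fluorescent cxcr4b with HuC/D and nuclei. After marking off the pineal, she can judge each habenula, provided that siblings are consistently positive. Habenular brn3a at 48 hpf should confirm the answer. Meanwhile, her slide should say "progenitor formation undetermined."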